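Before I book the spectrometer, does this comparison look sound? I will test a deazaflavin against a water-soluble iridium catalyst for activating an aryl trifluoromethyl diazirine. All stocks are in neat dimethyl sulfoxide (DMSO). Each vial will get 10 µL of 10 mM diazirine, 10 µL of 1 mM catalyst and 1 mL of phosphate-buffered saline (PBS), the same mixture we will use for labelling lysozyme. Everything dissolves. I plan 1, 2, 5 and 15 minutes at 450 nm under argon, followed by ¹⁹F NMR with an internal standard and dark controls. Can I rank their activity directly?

Marking the deazaflavin's result as an underestimate, just because the stocks contain DMSO, would misread a sound experiment. That concern arises when a catalyst intended for buffer is screened in something like 1:1 DMSO/water. There, one deazaflavin leaves a little diazirine after 15 minutes, although it finishes in about 5 in PBS.

Your vials receive only 20 µL of DMSO per millilitre of buffer, or about 2%, and that same deazaflavin converts completely at this level. Your screening medium is also your labelling medium, so whatever it does to either catalyst belongs in the answer. You need no additional solvent comparison.

Seal the vials, sparge for 10 minutes and run the exposures you listed. Divide each diazirine integral by the standard's, and express that as a fraction of the dark value. The catalyst leaving less diazirine at the early times is the more active one, while your planned lysozyme work will show how much label attaches. Book the spectrometer and rank the conversions as measured.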